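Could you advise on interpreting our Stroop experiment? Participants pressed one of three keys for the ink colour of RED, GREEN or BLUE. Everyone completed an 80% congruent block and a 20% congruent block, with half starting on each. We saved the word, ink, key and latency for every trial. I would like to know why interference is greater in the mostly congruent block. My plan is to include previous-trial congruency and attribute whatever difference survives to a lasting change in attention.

A recurring word brings back the response made when it was last seen, even with other trials in between, and people are faster when that response is correct again. An effect can therefore survive your adjustment without any lasting change in attention.

With three colours and congruent proportion p, the retrieved response fits a fraction p of congruent trials and (1 − p)/2 of incongruent trials. Your blocks give 0.8 against 0.1, and 0.2 against 0.4. These gaps differ by 0.9, so retrieval alone predicts an interaction nearly as large as the matching benefit.

1. Before any cleaning, link each trial to that participant's most recent encounter with the same word in that block, regardless of ink or distance.
2. Create the crucial predictor, `match`, as +0.5 when the earlier key is now correct and −0.5 when it is not.
3. Use ±0.5 for congruency on the linked trial (`last_cong`), preceding trial (`prev_cong`) and present trial (`cong`).
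4. Discard unlinked trials and those where the present, preceding or linked response was wrong.
5. Test whether the interaction depends on block position. If so, examine opening blocks separately to avoid carryover.
6. Model latency with `cong * block_type` in a multilevel regression. Keeping the same rows, try three separate additions: `cong * prev_cong`, `match`, and `cong * last_cong`, which represents retrieved control states. Compare the congruency-by-block estimates and confidence intervals.
7. Combine both retrieval accounts and see how fit suffers when each is removed, since either alone may absorb the effect.

Response matching can remove the entire interaction, but published results are mixed. Check your own reduction against 0.9 times the fitted benefit. If nothing remains, the latest episode is a sufficient explanation, although control could still operate in other designs. If something remains, your design cannot tell attention from contingency learning.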